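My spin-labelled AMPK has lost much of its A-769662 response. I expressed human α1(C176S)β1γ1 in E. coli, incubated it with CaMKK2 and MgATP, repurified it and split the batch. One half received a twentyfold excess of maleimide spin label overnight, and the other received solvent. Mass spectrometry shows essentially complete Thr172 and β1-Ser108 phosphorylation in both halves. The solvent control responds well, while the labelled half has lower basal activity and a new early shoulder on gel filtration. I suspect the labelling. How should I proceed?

Labelling damage is the right working explanation. A weak drug response can be misleading when C176S is used straight from bacteria, because it lacks the Ser108 phosphate that stabilises the drug pocket in much of the wild-type protein. Your two samples come from one mutant batch and are both fully phosphorylated at that site. That cause is absent, so go ahead with ordinary optimisation of the labelling reaction.

1. Determine the number of labels per subunit by intact mass. If there are more than you intended, use peptide mapping to locate them. The complex still has other cysteines that can react.
2. Separate the early shoulder from the main gel filtration peak. Measure the concentration of the main peak and assay it beside the solvent control. Recovery of normal activity points to aggregation, while a remaining defect suggests that the label impairs soluble enzyme.
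3. Set up small reactions with one, two and five equivalents of label per intended site. Keep them cold, at about pH 7, and sample after 15, 30 and 60 minutes. Remove reducing agents beforehand, since they can consume maleimide or reduce the spin label.
4. Stop each reaction by prompt desalting. Take a solvent control through every manipulation, with the same final solvent concentration.
5. Measure initial rates with vehicle and with 20 μM A-769662 at equal protein concentrations. Record both specific activity and fold activation, because a ratio alone can hide a large loss of active enzyme.
6. Choose the mildest condition that gives adequate labelling, a single gel filtration peak and activity close to the control. Repeat it on an independent preparation before scaling up.

If activity falls in step with modification of an unintended cysteine, consider replacing that residue and validating the new construct. If it falls with modification of the intended site, move the probe.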